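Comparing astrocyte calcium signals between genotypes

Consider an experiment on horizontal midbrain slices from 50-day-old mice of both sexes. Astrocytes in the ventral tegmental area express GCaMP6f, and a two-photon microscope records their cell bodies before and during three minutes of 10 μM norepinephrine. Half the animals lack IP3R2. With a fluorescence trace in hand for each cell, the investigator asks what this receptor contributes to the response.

Establish the wild-type response before judging the mutant. Although this concentration can activate almost every soma, some preparations appear unresponsive even at 40 μM, and nobody knows why. Hippocampal astrocytes provide a positive control.

Next, express each trace as (F − F0)/F0, where F0 is mean pre-drug fluorescence. Compare height, area and waveform over the response's first minute. Wild types may oscillate strongly while most knockouts hold a steady elevation about one third as high, a difference that responder counts conceal. This pattern is not widely established and should be verified locally.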